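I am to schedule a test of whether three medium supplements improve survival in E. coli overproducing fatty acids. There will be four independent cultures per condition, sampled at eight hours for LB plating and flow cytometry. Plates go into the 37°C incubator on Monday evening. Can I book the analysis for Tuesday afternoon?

Supplements might change cell density, but cytometry lets me express colonies per cell, so that is covered. What bothers me is that Tuesday assumes damaged cells keep a healthy cell's pace. With a borrowed deadline, stragglers get entered as losses. Drug-treated Toxoplasma mutants can be written off this way, alive but too slow to clear visible patches in host cells by the customary day.

My producers may keep forming colonies for about five days, probably owing to uneven recovery from injury. If a supplement merely hastened recovery, I would credit it with saving cells. If it saved cells that restart slowly, I might miss it. Extra replicates would share the bias.

Tuesday's count will be provisional, then. I'll hold several dilutions at room temperature, wrapped against drying, and mark additions daily, weekend included. I'll pencil in analysis for the following Tuesday, provided every condition has had two successive days without new colonies.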